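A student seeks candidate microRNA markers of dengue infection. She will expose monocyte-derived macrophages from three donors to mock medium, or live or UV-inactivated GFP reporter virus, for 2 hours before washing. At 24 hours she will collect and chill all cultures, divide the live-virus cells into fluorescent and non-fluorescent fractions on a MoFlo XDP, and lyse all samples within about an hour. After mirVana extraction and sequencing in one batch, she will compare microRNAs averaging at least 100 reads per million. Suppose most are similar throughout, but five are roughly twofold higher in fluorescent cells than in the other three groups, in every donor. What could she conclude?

GFP accumulates where the reporter virus replicates, so sorting separates productively infected macrophages from bystanders that shared their medium. The UV-inactivated group shows the response to particles without replication, and the mock group gives the baseline.

Only the live-virus cultures are sorted, so could sorting stress explain the five increases? The non-fluorescent cells pass through the same instrument, yet resemble both unsorted groups. Sorting would have to double these microRNAs in infected cells alone, within about an hour of chilling. That is implausible, since most mature microRNAs turn over across many hours or days, and cold slows their production. The abundance threshold and agreement across donors also argue against counting noise.

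She can conclude that the five microRNAs are candidate markers of productive dengue infection in macrophages at 24 hours. Their rise is associated with cells supporting replication, and is not reproduced by exposure to inactivated particles or infected neighbours. As this is a three-donor screen, the natural next step is RT-qPCR in further donors.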